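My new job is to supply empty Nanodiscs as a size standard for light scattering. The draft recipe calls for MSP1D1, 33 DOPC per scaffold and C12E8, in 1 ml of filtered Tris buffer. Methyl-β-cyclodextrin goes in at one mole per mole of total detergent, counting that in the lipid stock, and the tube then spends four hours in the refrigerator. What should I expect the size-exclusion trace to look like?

Lipid stripping by surplus cyclodextrin would be the usual fear, but the dose is matched to the detergent, so I can leave that aside. What catches my attention is the mismatch of speeds. One process is over quickly, while another, which must accompany it, is being slowed by refrigeration. When building can't keep step with the change that forces it, I'd expect a mixed population.

For these discs, the likely account is that detergent vanishes into cyclodextrin while lipid exchange is still sluggish. Whatever the mechanism, the direction is known: a lower, broader peak that elutes early. I'd have less usable material, and a standard with a poorly defined size would mislead everyone who used it.

I had better revise the recipe. DOPC stays fluid in a refrigerator, but that doesn't make it assemble well with cyclodextrin, and even at 20 °C a prolonged incubation offers no advantage. I'll warm the mixture to 30 °C for 5 minutes, add the whole dose, mix straight away and allow 15 minutes. Going to 40 °C would gain little. The cold comes afterwards, for a 20-minute spin at 100,000 × g and the detergent-free column.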